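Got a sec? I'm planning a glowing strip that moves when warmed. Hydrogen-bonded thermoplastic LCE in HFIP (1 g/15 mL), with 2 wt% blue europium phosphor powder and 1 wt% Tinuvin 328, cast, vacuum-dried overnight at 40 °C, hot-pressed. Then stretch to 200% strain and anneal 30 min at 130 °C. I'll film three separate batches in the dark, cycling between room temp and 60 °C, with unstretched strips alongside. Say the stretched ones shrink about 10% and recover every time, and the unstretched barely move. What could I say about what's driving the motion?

Let's start with what the processing leaves us. Stretching aligns the liquid crystal segments, and annealing lets the hydrogen-bonded domains rearrange and hold that alignment. Warming then reduces the order, so the chains become less elongated and the strip shortens. Cooling restores both order and length. An unstretched strip has domains pointing every way, so their shape changes largely cancel.

Could the phosphor be interfering? Particles can disturb alignment or stiffen a network, but this powder is roughly three to four times denser than the polymer, so 2 wt% gives us only about 0.6% by volume. With micron-scale grains, very little polymer touches a surface. We might get a small change in stiffness or transition temperature, but it would take far more to replace the mechanism, and both sets of strips contain the same powder.

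Could we just be releasing stretch left over from processing? That would give us a one-time shrinkage, whereas these strips lengthen again on every cooling. Ordinary thermal expansion over about 40 degrees is roughly 1% or less, so it is also much too small.

We can therefore say that the motion is heat-driven and depends on the alignment programmed by stretching, as expected from reversible loss and recovery of liquid crystal order in a network held by hydrogen bonds. The phosphor simply makes it visible. We shouldn't claim that the strip becomes fully isotropic at 60 °C, since partial disordering can supply a 10% contraction.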